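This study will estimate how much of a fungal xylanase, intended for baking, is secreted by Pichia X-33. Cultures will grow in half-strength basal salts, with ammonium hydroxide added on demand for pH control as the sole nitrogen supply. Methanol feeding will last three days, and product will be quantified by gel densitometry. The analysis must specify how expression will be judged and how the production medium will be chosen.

Expression will be judged from a time course, since a final sample cannot separate low synthesis from destruction. In ammonia-fed Pichia KM71H, the secreted antigen AMA1 can be lost suddenly and entirely to proteolysis. For this enzyme and strain, that is a risk to check before altering the medium.

An unsupplemented pilot will be sampled every four hours for ammonium and reducing SDS-PAGE. A band that forms and later disappears will be scored as degradation. Prior ammonium depletion will count in favor of nitrogen shortage, and loss with ample ammonium will count against it.

Any such loss will trigger parallel cultures started with 5 g/L ammonium chloride, 5.5 g/L sodium chloride, or no addition. These will be interpreted only if the loss recurs without an addition. Protection confined to ammonium chloride will implicate ammonium, protection by both will suggest a salt effect, and failure of both will prompt a search for other causes.

Ammonium chloride will be adopted if it preserves more intact xylanase. If repeated unsupplemented runs accumulate intact enzyme through harvest, production will use ammonia alone.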